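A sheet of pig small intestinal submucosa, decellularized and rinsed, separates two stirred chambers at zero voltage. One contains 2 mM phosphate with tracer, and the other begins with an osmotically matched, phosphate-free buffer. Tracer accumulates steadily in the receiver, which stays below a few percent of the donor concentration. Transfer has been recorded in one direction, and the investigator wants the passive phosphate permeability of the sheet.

The natural first move is to divide flux by donor concentration. To see whether that works, consider how phosphate reaches the receiver.

Diffusion contributes P·(C − Cr), where P is permeability and C and Cr are the donor and receiver concentrations. With Cr negligible, this becomes P·C. Living absorptive epithelium adds a carrier term:

J = P·C + Vmax·C/(Km + C).

Well above Km, division gives J/C ≈ P + Vmax/C. The extra term can be substantial at low millimolar concentrations, which is why living intestine calls for a second measurement with the gradient reversed.

This sheet, however, is decellularized. It has no cells to carry phosphate across, so Vmax is zero and J/C equals P. One direction is sufficient.

Convert receiver counts to moles using the donor's specific activity, correcting for any samples withdrawn. Fit the steady slope of amount against time, dQ/dt, and divide by exposed area A and concentration:

P = (dQ/dt)/(A·C).

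With the slope in mol/s, A in cm² and C = 2 × 10⁻⁶ mol/cm³, the result is the sheet's passive permeability in cm/s.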